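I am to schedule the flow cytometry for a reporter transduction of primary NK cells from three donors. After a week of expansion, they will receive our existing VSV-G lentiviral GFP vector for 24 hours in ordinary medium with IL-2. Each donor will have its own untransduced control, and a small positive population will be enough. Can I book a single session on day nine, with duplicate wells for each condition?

Differences in autofluorescence between donors could confuse the gating, but the matched controls cover that.

The sample count does depend on whether I first need to optimise the liquid. I am delivering particles in a medium chosen for growth, and such a default can waste encounters with cells. With baboon-envelope (BaEV) vectors, bringing NK medium to about 3 centipoise with methylcellulose raises transduction five- to eightfold, perhaps by keeping vector and receptor together longer.

That gain appears to need a well-expressed receptor, though. My vector carries VSV-G, whose receptor is scarce on NK cells, and thickening barely helps this pairing. A viscosity series would use up cells for little return.

I will keep the ordinary medium and wash at 24 hours. Three donors, with and without vector, in duplicate, make twelve samples. I'll book one session on day nine, long enough to collect plenty of events from a small positive population.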